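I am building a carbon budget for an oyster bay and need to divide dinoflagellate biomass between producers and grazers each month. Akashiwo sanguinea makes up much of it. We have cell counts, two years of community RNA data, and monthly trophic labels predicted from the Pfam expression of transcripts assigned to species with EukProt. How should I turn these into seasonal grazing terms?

A species bin contains only the transcripts that its reference can recognise. Missing reference genes look switched off, so database choice alone could move your Akashiwo biomass from producer to grazer. Resampling the reads would not reveal this. Test the labels before building on them.

First, assign the same proteins using a second database, such as PhyloDB supplemented with local taxa. Verify Akashiwo coverage and look for shared source transcriptomes, which make agreement less reassuring. Leave the search settings, scaling and classifier unchanged, exclude incomplete profiles, and tabulate monthly majority labels for each database.

Second, total each bin's transcripts per million by KEGG pathway. Ask whether the balance of photosynthesis and carbon fixation against digestion and other catabolism fits the labels and the organism's known biology. A heterotrophic label alongside active photosynthesis genes leaves mixotrophy open.

Third, include a seasonal change only where both databases and the pathways support it. For disputed months, run the budget under each label and present the range, since neither database is established as better. The grazing rates themselves must come from feeding measurements.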